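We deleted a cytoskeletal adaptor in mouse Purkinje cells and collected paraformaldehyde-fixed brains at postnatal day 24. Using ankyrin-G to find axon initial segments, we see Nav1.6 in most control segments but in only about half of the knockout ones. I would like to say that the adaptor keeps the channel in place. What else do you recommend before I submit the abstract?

Restain before claiming even a reduction. Paraformaldehyde or a weak antibody can conceal Nav1.6 unequally between genotypes, so your knockouts may really be almost all positive. Perfuse fresh animals with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol (pH 5.0), postfixing overnight. Glyoxal's separate benefit is uncertain, so also select an antibody that labels nearly all control segments. Since ankyrin-G clutters the granule layer, locate segments by the Kv1.2-positive pinceau enclosing them, after verifying that both genotypes have it. Then compare the percentage positive per mouse.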